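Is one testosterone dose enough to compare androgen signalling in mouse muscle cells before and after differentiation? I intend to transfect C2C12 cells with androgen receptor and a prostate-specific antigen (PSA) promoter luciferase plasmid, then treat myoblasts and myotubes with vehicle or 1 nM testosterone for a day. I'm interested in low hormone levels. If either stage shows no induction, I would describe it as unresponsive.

Run a short dose series with two reporters first, because a flat reading could reflect the construct you chose.

In COS-7 cells expressing wild-type receptor, the PSA reporter gives next to no induction with 1 nM dihydrotestosterone, yet a strong one with 10 nM. In those same cells, 1 nM induces GRE2-TATA-Luc, a plasmid with two hormone response elements, around 25-fold. Experience varies among labs, and that threshold isn't established for testosterone or muscle cells. If something similar applies, though, you would label responsive cells unresponsive.

At both stages, test each plasmid with vehicle and 0.1, 1 and 10 nM testosterone. Compare the vehicle signals along with the fold changes, as high background can obscure induction. The elements in GRE2-TATA-Luc also respond to other steroid receptors, so use charcoal-stripped serum and leave out dexamethasone. If nothing responds, check transfection and receptor expression.

Stay with PSA if it responds well at 1 nM. If it needs 10 nM while GRE2-TATA-Luc works at 1 nM, compare your two stages using GRE2-TATA-Luc.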